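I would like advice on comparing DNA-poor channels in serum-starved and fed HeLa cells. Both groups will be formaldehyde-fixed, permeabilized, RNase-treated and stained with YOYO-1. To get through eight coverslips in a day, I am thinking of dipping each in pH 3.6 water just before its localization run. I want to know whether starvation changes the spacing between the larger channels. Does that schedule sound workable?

Each point in your image will be a flash from dye bound to DNA, so your spacings describe wherever the DNA lies once it is in acid. That dip will cost the nuclei about 40% of their volume within ten minutes. Spacings will read short, and you cannot assume that both groups contract equally.

Let the acid build up on the coverslip, which distorts HeLa nuclei much less at confocal resolution. After staining with 12 nM YOYO-1 for 45–60 minutes and washing, seal each sample in just-mixed PBS with 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% (w/v) glucose. Allow three to five hours, following a spare as it heads toward pH 3.7. Acquire when 1–2 kW/cm² near 490 nm gives separate flashes. Your maps should be better filled too, perhaps owing to oxygen removal.

Finer distortion remains possible, so keep the comparison to those larger channels. Stagger the eight coverslips, alternating starved and fed, and give each its own fresh buffer and the same wait.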